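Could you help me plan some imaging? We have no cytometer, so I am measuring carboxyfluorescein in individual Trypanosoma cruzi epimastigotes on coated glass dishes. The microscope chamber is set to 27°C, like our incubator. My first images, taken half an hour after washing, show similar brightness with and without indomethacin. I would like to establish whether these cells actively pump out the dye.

Matching images can arise when controls export dye too slowly to become dimmer than inhibited cells. Growth temperature can therefore hide transport, whichever instrument reads the fluorescence.

Run dishes at 37°C alongside a 27°C set. Load for 30 minutes, wash with prewarmed medium and image 30 minutes later, keeping about 600 µM indomethacin or 7.5 mM probenecid present throughout. To test energy dependence, pretreat for an hour with 40 mM azide in glucose-free PBS. Compare each dish with controls matched for medium and temperature, checking starting brightness and viability. Expect clearer separation at 37°C.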